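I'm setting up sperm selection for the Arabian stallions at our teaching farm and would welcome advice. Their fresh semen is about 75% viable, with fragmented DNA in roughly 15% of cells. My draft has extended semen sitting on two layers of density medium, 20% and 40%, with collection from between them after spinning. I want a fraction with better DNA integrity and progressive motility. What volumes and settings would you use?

The settings matter less than the layer you are missing. Hardly any stallion sperm pass through 40% iodixanol, whether alive or dead, so your interface would have much the same fragmentation as the ejaculate. Damaged sperm are generally denser than 30% (1.163 g/ml), and good ones lighter. Make the sample itself that middle layer.

1. Use two parts 60% iodixanol to one part isotonic buffer for 40%, and reverse the ratio for 20%.
2. Combine 0.5 ml of gel-free semen, 0.5 ml of warm extender and 1 ml of stock.
3. Run this gently onto 2 ml of 40% in a 15 ml tube, and overlay 2 ml of 20%.
4. Centrifuge at room temperature for 20 minutes at 1,000 × g.
5. Clear away the mostly malformed surface cells and draw off the 20%/30% band, leaving the lowest band undisturbed.

Expect to keep about half the sperm, with markedly less fragmentation and modestly better motility. Support comes from only a handful of horses and does not cover fertility. On your first run, test all three bands alongside the starting semen to see that the damage ends up lowest.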